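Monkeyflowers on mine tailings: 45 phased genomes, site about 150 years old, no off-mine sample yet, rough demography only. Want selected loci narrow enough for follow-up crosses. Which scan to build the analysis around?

I would build it around H12, a haplotype homozygosity scan. With at most about 150 generations in an annual, adaptation probably used standing variation, and H12 detects both hard and soft sweeps, including incomplete ones.

- Start with windows of roughly 100, 200 and 400 SNPs, and favour peaks that persist across sizes.
- Set thresholds using neutral simulations across plausible founder bottlenecks, treating the results as a ranking because the demography is rough.
- Check relatedness and selfing first, and flag inversions and low recombination regions, since all can inflate haplotype sharing.
- Use nSL in selscan as support for partial sweeps, then narrow peaks using the recombination breakpoints among carriers. iSAFE can help rank variants within them.

SweepFinder2 is a useful addition for fixed, hard sweeps. A trained classifier becomes worthwhile once you have a better demographic model.

The most valuable next step is sequencing 20 to 30 plants from the nearest off-mine population. FST and XP-EHH would then help separate mine adaptation from sweeps shared across the region, and I would make that contrast the main evidence.

Expect intervals containing several to dozens of genes, since recent sweeps are broad. That is enough to choose markers and test cosegregation with tolerance in an F2. Collect off-mine seed on the same trip, as you will want those parents for the crosses.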